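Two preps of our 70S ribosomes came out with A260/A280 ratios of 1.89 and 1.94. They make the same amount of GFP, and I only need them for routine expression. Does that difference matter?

No, that difference doesn't matter. Both ratios are normal for clean 70S ribosomes, which usually read around 1.8 to 2.0, and equal GFP output is the more relevant test. A gap of 0.05 is under a 3% change in one absorbance reading, which blanking or dilution can easily produce.

Use the preps interchangeably, with the usual handling:

- Dose them by A260, taking one unit as about 24 pmol of E. coli 70S, and keep the final concentration that already works for you.
- Store small, flash-frozen aliquots at -80°C and thaw them on ice.
- Keep your GFP result as a benchmark for future batches.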